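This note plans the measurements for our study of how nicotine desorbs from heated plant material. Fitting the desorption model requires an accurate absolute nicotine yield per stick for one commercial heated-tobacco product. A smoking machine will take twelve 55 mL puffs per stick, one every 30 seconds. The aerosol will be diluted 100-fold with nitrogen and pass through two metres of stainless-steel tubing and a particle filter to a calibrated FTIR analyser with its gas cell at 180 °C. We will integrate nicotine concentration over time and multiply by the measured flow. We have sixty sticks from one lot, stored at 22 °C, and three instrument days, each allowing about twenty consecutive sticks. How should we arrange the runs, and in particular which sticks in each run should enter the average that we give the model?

My first inclination is to discard a few conditioning sticks and average the plateau. But would that plateau be the true yield? The cell is at 180 °C, yet no temperature is given for the nitrogen, tubing or filter. Nicotine is semivolatile and travels largely in droplets, so a cool filter could retain it.

Could dilution evaporate it all? Twelve puffs of 55 mL give 660 mL, or 66 L after dilution. Assuming 1 mg per stick, I get 1 mg/0.066 m³, about 15 mg/m³. Assuming a room-temperature vapour pressure of 3 Pa, saturation is 3 × 162/(8.3 × 295), about 0.2 g/m³. That favours evaporation, but settles little, since glycerol, acids and steel can all hold nicotine below saturation.

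Would the walls simply fill up? Assuming a 4 mm bore, their area is 3.14 × 0.004 × 2, or 0.025 m². An assumed monolayer of 0.5 mg/m² holds 0.025 × 0.5, about 0.013 mg. Even ten times that is a fraction of one stick. A rise over several sticks would therefore point more towards condensate or filter deposits. These keep accumulating, so readings could level off while still low, and no choice of sticks would correct that.

Lot and storage differences are already controlled. Device warming or fouling could cause drift, but consistent cleaning, charging and cooling intervals handle that. Analyser calibration, however, says nothing about upstream losses.

So I would heat the nitrogen, diluter, tubing and filter to about 180 °C, then run twenty sticks daily at consistent intervals, integrating each until nicotine returns to baseline. I would average every stick measured by FTIR, including the first, excluding only documented malfunctions, and report the variation between days.

My one precaution is to assign five of each day's twenty, spread through the run, to collection directly at the mouthpiece on a pad with a backup trap, for chromatographic assay. Agreement would support the absolute yield, whereas an FTIR shortfall would need fixing before fitting.

I expect no appreciable order trend with a heated path. I am fairly confident of that, but less sure of complete recovery until the comparison is made.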